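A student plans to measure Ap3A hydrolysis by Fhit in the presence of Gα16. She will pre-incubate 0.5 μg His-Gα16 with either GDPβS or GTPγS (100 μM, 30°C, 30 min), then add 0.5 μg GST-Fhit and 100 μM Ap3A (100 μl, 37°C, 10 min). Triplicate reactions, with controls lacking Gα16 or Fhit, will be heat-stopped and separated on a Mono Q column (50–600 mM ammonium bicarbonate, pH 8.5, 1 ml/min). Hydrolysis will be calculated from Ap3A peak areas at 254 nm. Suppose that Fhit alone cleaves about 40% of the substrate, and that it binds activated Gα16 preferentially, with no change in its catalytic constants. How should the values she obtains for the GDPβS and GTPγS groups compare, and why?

The guanine nucleotides absorb at 254 nm and are present in amounts that could give substantial peaks. To distort the comparison, however, one would have to elute under Ap3A itself, since overlap with AMP or ADP does not affect a calculation based on remaining substrate. That is unlikely on this gradient. GTPγS is more highly charged than Ap3A, and the guanine base and terminal thiophosphate favour stronger retention of both analogues. Her controls lacking Fhit would also expose any extra area in the Ap3A peak.

The comparison therefore depends on the enzyme. GTPγS puts Gα16 in its active conformation, while GDPβS holds it inactive, so more Fhit will be bound to Gα16 in the GTPγS tubes. But binding changes neither kcat nor Km, which means bound and free Fhit cleave Ap3A equally well. With the same total Fhit, substrate and incubation time, the proportion in complex makes no difference to the rate.

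Both groups should show about 40% hydrolysis, matching each other and Fhit alone within the scatter of the triplicates. Of the 10 nmol of Ap3A supplied, about 4 nmol will become AMP and ADP, leaving roughly 60 μM. Gα16 without Fhit should give essentially no cleavage. Equal values are fully compatible with preferential binding, because this assay reports only catalysis.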